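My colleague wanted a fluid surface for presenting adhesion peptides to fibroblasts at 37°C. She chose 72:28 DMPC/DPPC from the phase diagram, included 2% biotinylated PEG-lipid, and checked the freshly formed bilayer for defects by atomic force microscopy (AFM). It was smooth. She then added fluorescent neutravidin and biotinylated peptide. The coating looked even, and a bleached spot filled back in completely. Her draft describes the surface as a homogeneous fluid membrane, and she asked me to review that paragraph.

Her AFM image describes a surface the cells never meet. A few degrees above the melting range, binding neutravidin can apparently induce gel domains, which a diagram for lipids alone cannot predict. They are too small to resolve by ordinary fluorescence, and anchors travel around them, so her bleached spot would refill either way.

Above all, she should image a 3 µm field at 37°C, add her normal neutravidin loading in the liquid cell, and image again an hour later.

She should also bleach her mixture alongside pure DMPC, matching support, anchor fraction, protein loading and temperature. For a brief, uniform circular bleach, D = 0.224w²/t, where w is the radius and t is the recovery half-time. Even a reproducible drop of 10–20% would suggest obstacles.

Calling new patches gel remains an inference. To check for protein clusters, she can scan the coated DMPC and see whether warming reversibly clears the patches in her mixture. For now, her draft should describe mobile peptides in a connected fluid phase that may contain gel nanodomains.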